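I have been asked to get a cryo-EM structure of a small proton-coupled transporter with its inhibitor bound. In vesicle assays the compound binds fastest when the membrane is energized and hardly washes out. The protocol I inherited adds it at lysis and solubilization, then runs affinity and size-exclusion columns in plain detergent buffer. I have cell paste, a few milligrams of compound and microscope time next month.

What would put drug in the pocket at freezing? Its reputation comes from energized membranes. In lysate it might never bind, or it might leave on the columns. Yet purified protein may still bind it, since a gradient can speed binding without being required.

So my main dose goes in after purification: 100 µM, in molar excess over protein, for two hours on ice. A tight binder loaded this way can survive one drug-free sizing run and concentration, which spares my stock.

I'll judge early dosing separately, comparing extractions with and without drug. A larger species would prove neither binding nor oligomerization, because it could contain a host complex. I'd check its color and gel bands and search mass spectra against the host proteome. If it is uniform and helps alignment, I'll dose at both stages.

Experience differs between labs, and my protein might hold its early dose. To find out, I'll freeze grids with and without the late addition, compare pockets and conformations, and build inhibitor only into convincing density.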